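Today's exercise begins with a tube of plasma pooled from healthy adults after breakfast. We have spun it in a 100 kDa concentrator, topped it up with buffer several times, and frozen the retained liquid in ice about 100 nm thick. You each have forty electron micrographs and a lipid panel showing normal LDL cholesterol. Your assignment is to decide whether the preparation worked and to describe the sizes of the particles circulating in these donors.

A cryo-EM image superimposes everything in the thickness of the ice. Multiply a protein's number concentration by a particle's footprint and that thickness, and you get the number of molecules overlapping the particle. In undiluted plasma, that is about fourteen albumins for each LDL.

Did our washing fix this? It removed only some albumin, and the filter kept the antibodies and fibrinogen. So although LDL far outnumbers VLDL, it is the one that gets lost in the grain. Measure everything you can see, and your histogram will lean toward large particles.

Call the preparation successful if thin vitreous ice reveals VLDL, which looks like solid balls 30–80 nm wide with no bilayer. You may meet an occasional vesicle near 50 nm. Anything of 18–25 nm is only putative LDL.

A 35 nm size exclusion column would clean these pictures, but it would deplete LDL too. To size LDL, try density ultracentrifugation or NMR. Our evidence for masking is qualitative, and you can test it by adding equal amounts of purified LDL to buffer and to retentate.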